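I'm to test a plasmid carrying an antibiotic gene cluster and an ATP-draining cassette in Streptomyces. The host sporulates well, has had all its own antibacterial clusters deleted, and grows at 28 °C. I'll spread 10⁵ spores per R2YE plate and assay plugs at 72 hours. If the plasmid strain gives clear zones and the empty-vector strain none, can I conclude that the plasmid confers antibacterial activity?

A starvation mimic on a heavy lawn makes me pause, because a control that gets the same stimulus from its surroundings can catch up with the treated group. Crowded Streptomyces can start making antibiotics, probably as nutrients run out, and so hide an ATP drain's contribution. Findings vary between labs, so with two producing strains I'd check at about 10³ spores per plate.

For the control to catch up, though, it needs an antibiotic pathway to switch on. This host has none left, and no degree of hunger can induce deleted genes.

That result would therefore show that the plasmid as a whole confers activity, which is all I've been asked. I'll use the ordinary lawns and read the zones at face value.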